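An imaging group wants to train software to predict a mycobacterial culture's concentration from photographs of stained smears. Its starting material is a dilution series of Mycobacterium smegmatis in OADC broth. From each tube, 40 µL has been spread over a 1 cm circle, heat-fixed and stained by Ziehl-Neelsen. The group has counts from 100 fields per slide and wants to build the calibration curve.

The expected count is N = C × V × f × r, where C is concentration, V is drop volume, f is the fraction examined and r is the fraction retained and visibly stained. Calibration therefore requires consistent r. With albumin and heat alone, much of the smear detaches, so the software would partly learn washing losses.

Raise r by making the medium's albumin adhesive. After heating at 65°C for 2 hours, give fresh, uncovered smears UV-C for 10 minutes at 3.5 mW/cm², or at least 4 hours under a cabinet's germicidal lamp. Then stain, validating dilute samples separately.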